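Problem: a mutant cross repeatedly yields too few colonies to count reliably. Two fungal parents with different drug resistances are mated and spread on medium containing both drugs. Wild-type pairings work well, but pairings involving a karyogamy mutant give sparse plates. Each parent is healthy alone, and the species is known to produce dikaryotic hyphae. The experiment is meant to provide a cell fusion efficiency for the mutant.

Explanation: selection reveals only those fused cells that go on to multiply. In fungi whose nuclei usually unite early, a karyogamy block can hinder that growth despite the capacity for dikaryotic hyphae. One mutant parent may be sufficient.

Remedy: first obtain countable plates by also spreading three to four times more cells. This factor comes from limited evidence in Cryptococcus, so refine it with a dilution series. Calculate R as the mutant's double-resistant frequency among total colonies divided by the wild type's.

Better counts still cannot isolate fusion, which makes microscopy the essential step. After a day of mating with one fluorescent parent, score about 100 conjugating pairs for label in both partners. The mutant fraction over the wild-type fraction is F, the relative fusion efficiency to report. Normal F alongside low R points to poor outgrowth, roughly R/F of normal if pairing is unchanged.

Confirmation: give the parental nuclei different colors. Early wild-type products should often show both in one nucleus, while mutant products should accumulate separate nuclei.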